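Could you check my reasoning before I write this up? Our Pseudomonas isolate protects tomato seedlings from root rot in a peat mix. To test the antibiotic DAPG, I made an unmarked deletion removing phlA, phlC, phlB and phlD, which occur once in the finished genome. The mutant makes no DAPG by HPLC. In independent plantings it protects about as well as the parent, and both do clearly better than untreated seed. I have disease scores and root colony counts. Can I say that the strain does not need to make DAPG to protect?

The usual approach is to delete a biosynthetic gene, confirm that the product is gone in culture, and dismiss the product if protection persists. Its flaw appears when only an early step is removed. A phlD mutant, for example, keeps PhlABC and can make DAPG from phloroglucinol supplied from outside. Even a regulatory mutant that makes nothing in culture may keep enough of that activity.

Your deletion also removes phlA, phlC and phlB, and there are no other copies. Whatever phloroglucinol the peat holds, the mutant lacks the enzymes to convert it. The usual reading is therefore sound, and you need neither another mutant nor a feeding experiment. Finish the analysis in the ordinary way.

1. Document the deletion with your junction sequencing. Show the parent and mutant chromatograms beside a DAPG standard, and give the detection limit.
2. Compare each strain with untreated seed, to show that there was enough disease for a loss of protection to be visible.
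3. Estimate the difference between mutant and parent, using the pot as the experimental unit and the planting as a block. Report its confidence interval.
4. Compare that interval with the smallest loss of protection you would consider important. If it excludes such a loss, your claim holds. If it is too wide, more pots will help, because the remaining uncertainty is ordinary sampling error.
5. Compare the root counts, to check that the strains were present at similar densities.
6. State the conclusion for the conditions you tested: DAPG production by this strain is not required for protection of tomato in this peat mix.

That wording leaves room for DAPG to matter in another soil, or to overlap with a second protective trait. You can now reasonably turn to the strain's other candidate mechanisms.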